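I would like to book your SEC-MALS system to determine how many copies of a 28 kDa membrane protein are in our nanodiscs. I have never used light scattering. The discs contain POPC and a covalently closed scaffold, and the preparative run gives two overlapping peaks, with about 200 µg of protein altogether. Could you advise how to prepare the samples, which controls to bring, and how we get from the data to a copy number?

Your 200 µg should be enough, although the overlap will be the main limitation, because light scattering reports an average for whatever coelutes. Keep narrow fractions from the outer side of each peak separate. Aim for 30 to 50 µg of each in 100 µL, spun for ten minutes at top speed just before injection.

Please bring empty discs made with the same scaffold and POPC, a gel of your fractions, and both proteins' masses and extinction coefficients, including tags. We will also need a litre of 0.1 µm filtered buffer, such as 20 mM HEPES pH 7.4 with 150 mM NaCl, without glycerol or detergent. Allow for overnight equilibration and a BSA run.

Conjugate analysis combines scattering, UV and refractive index to separate protein from lipid mass. Subtract two scaffolds from the protein mass and divide by 28 kDa. For example, 100 kDa with 22 kDa scaffolds means two copies. The combined extinction coefficient depends on copy number, so we test each candidate for consistency, checking that empty discs return two scaffolds. Simply subtracting the empty disc's total mass would undercount, because your protein displaces lipid. Within a closed belt, that can leave two-copy discs no heavier than one-copy discs and even make them elute later, so don't assign the peaks by order or total mass.

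A noninteger result usually means a mixture. If your protein has a unique tag, remove empty discs by affinity beforehand. Gel densitometry against known amounts of both proteins makes a good independent check, with copy number equal to twice the molar ratio of protein to scaffold.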